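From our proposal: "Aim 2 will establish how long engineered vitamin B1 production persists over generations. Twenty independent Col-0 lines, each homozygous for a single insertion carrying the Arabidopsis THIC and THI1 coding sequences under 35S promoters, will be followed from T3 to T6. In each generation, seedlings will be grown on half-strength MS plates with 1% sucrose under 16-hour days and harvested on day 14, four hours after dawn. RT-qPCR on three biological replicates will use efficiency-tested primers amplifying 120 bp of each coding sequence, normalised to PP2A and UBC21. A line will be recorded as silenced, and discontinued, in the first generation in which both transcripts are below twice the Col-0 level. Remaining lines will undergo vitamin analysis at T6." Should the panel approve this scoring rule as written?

We can start with the harvest. THIC follows a daily rhythm, but we sample every line and Col-0 at the same hour, so timing should not masquerade as silencing. Tested primers and two reference genes should also resolve a twofold difference reasonably well.

What does twofold mean here, though? If we set the cutoff very high, we discard working lines, and if we set it very low, we keep silent ones. Twice Col-0 would sit comfortably between those errors if the native genes were barely expressed. But THI1 and THIC are strongly expressed in green seedlings, THI1 especially, and coding sequence primers count native and transgene transcripts together. A transgene steadily supplying 80% of the native amount would read as 1.8 times Col-0 and fall below the cutoff without having declined at all.

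Would stronger expression rescue us? It adds transcript, but any resulting rise in thiamine diphosphate acts on the riboswitch in the native THIC 3′ UTR and lowers the native contribution. Successful engineering can therefore partly hide itself. A strong 35S line may still clear the bar easily, but we have no starting levels to show that these twenty do.

Requiring both transcripts to fall gives us some protection against false calls. However, the enzymes make different halves of thiamine, so a line could lose one transgene and much of its vitamin gain while still passing. And because we measure vitamin only in T6 survivors, we could neither catch a wrongly discarded line nor date the loss of production.

The panel should not approve the rule as written. We can be confident that it cannot establish persistence, although how many lines it would misclassify is unknown. We should score each transgene against its own T3 level with primers spanning a construct-specific junction, and keep all twenty lines, measuring vitamin B1 against Col-0 in every generation.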